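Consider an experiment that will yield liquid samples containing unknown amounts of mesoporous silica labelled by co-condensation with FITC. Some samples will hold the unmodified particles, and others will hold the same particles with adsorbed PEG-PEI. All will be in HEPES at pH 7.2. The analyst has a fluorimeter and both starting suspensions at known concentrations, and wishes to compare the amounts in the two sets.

A quick result from one bare-particle curve would put the coated amounts roughly 5 to 20 times too low. The coating dims the particles in this buffer, despite making their surface positive.

Measure each formulation's brightness, and calibrate each with serial dilutions of its own suspension in the sample medium. Combine nine parts of every sample, standard and blank with one part 10 M NaOH, rock overnight, and read together at 490 nm excitation and 520 nm emission. Digestion is not known to equalise the formulations, so divide each blank-subtracted signal by its own formulation's slope.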